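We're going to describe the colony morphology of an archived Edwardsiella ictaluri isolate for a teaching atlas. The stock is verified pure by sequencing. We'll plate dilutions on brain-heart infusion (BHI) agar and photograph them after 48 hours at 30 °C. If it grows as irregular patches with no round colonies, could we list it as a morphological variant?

Odd growth usually suggests contamination, but your stock's purity is already established.

You would, however, be inferring an inherited trait from appearance on one medium. A surface that cells can only make habitable collectively imposes its own pattern, with growth where they happen to cluster and bare ground elsewhere.

E. ictaluri can look just like that on plain BHI agar, probably because single cells can't withstand peroxide in it. Your atlas could end up presenting an ordinary isolate as a variant.

Adding bovine liver catalase at 100 U/mL restores separate colonies, although experience is limited to one strain. Mix the filter-sterilized enzyme into agar at 45–50 °C and plate the same dilutions with and without it. If the patches give way to colonies, describe them as dependent on the medium. If they persist, confirm that the enzyme fizzes in hydrogen peroxide and try fresh plates. Use the catalase agar for your photographs, for any counts, and as the standard for assessing selective media.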